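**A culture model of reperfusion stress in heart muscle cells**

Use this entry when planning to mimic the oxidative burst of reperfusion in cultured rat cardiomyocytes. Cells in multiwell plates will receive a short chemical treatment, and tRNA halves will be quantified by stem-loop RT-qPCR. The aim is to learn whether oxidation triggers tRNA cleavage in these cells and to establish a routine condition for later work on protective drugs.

1. **Make menadione your first candidate.** Peroxide seems the natural mimic, but in human U2OS cells it causes little or no cleavage on its own. Arsenite causes cleavage there that N-acetylcysteine (NAC) does not lessen, whereas menadione causes more, and NAC prevents it. The wrong agent could therefore hide a response or have you credit oxidation without grounds.

2. **Compare the agents before committing plates.** Outcomes are not uniform between labs, and the U2OS conditions are only a first guess for heart cells. Treat for 2 hours with vehicle, 100 µM menadione, 500 µM sodium arsenite or 1 mM hydrogen peroxide. Run each with and without 5 mM NAC.

3. **Add wells containing menadione and a non-thiol antioxidant.** NAC may protect by reacting with the drug itself, so a chemically different antioxidant is needed to implicate oxidation. Leave ascorbate out, as it forms peroxide with menadione.

4. **Keep the stressors separate.** In U2OS cells, arsenite adds nothing to menadione's yield, and arsenite with peroxide creates additional fragments besides the usual halves.

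5. **Measure viability in matched wells.** Cardiomyocytes may not tolerate these doses, and RNA breakdown in dying cells can be mistaken for a regulated response.

6. **Read the pilot by northern blot as well as qPCR.** Probe for 5′ tRNA-Gly-GCC halves. The blot shows whether the amplified signal corresponds to a discrete half or a smear.

7. **Adjust if cells die or the pattern departs from that in step 1.** Change concentration and exposure time, then select the agent on the cardiomyocyte results, since those are the cells you will use.

8. **Fix the routine condition.** Describe cleavage as oxidation-driven only when the non-thiol antioxidant also stops it. If viable cells reproduce the pattern, adopt menadione for the qPCR plates and put a menadione-plus-NAC control on each one.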